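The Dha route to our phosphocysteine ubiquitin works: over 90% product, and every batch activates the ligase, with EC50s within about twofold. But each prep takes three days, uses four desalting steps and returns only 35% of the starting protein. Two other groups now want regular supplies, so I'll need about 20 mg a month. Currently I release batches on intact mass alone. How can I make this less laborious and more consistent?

I'd keep the chemistry and make fewer, larger batches. Over 90% product and EC50s within twofold is already good consistency, and that spread may be mostly your assay. The avoidable loss is probably handling, since four desalts at 77% recovery each would give your 35%.

1. Make a quarter's supply at once. For 60 mg you need about 170 mg of starting protein now, or 100 mg if recovery reaches 60%. Pilot changes on 5 mg first, measuring recovery at each step to catch any precipitation.
2. Aim for two buffer exchanges. Keep the one that removes DTT, which consumes the dibromide, and the final cleanup. Test adding thiophosphate straight to the completed Dha reaction, and restore the intermediate desalt if conversion drops or adducts appear.
3. Use a format suited to an 8.6 kDa protein. A HiPrep 26/10 desalting column handles 15 mL in minutes. Spin desalters with a 7 kDa cutoff can lose ubiquitin, and concentrators should be 3 kDa.
4. Fix concentrations, times and temperatures in a written protocol. Make thiophosphate fresh and check the pH after adding it, because it can overwhelm the buffer.
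5. Freeze single-use aliquots at minus 80°C, around pH 7.5 to 8, since phosphocysteine is acid labile. Ship on dry ice, and retest at one and three months before committing to larger lots.

For release, keep intact mass with a 90% product threshold, and add a gel and a ligase titration beside a retained reference lot. Potency relative to that reference cancels much of the daily variation, and within twofold is a reasonable starting limit. It also covers what mass can't see, including misfolding and the epimer ratio at the modified residue. Measure concentration by BCA against ubiquitin, whose A280 is weak.

If the site is Ser65 and the other groups simply need activated Parkin, enzymatic phosphorylation with insect PINK1 followed by anion exchange scales well and gives the native product. Keep Dha for other sites or experiments that specifically need phosphocysteine.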